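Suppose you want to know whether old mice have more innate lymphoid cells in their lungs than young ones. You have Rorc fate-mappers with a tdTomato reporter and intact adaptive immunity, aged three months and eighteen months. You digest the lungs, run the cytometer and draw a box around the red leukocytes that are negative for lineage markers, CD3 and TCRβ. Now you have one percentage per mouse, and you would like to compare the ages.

But who is in that box? Something like 40 to 80 percent may be T cells, although that figure is provisional. Alpha-beta T cells are red too, they are plentiful, and some pull their receptor and CD3 off the surface. What they keep is CD5. So stain again with CD5, preferably in a color of its own, and discard the positives. Place your line using a fluorescence-minus-one control and the T cells in that tube. For each lung, multiply the apparent percentage by one minus its CD5-positive fraction. Only then compare ages.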